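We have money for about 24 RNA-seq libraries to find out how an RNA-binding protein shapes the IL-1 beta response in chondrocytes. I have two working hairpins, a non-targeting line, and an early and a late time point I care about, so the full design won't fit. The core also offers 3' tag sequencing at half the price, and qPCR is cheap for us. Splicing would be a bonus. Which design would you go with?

I'd use 3' tag sequencing and keep the full design. Three lines, three conditions (untreated, early and late) and four independent replicates make 36 libraries, costing the same as 18 standard ones. Harvest everything together by staggering the IL-1 beta additions.

Tag data won't give you useful splicing information, so bank RNA and spend the remainder on six deep, paired-end libraries, comparing control with your better hairpin in triplicate at the most informative time. Validate hits by RT-PCR with the other hairpin.

Before submitting, use qPCR to confirm that both knockdowns hold after stimulation and that IL6 or MMP13 responds. Analyze the knockdown by treatment interaction, trusting effects shared by both hairpins.

If splicing becomes central, run 24 standard libraries on untreated and one time point instead.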